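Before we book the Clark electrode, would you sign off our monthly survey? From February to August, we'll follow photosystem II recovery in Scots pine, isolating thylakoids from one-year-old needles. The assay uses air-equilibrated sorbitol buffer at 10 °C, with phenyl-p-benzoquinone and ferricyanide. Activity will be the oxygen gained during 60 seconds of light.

Your endpoint is a balance of gains and losses, followed over time. Whenever the losses have a calendar of their own, the resulting curve blends two histories.

Illuminated pine thylakoids consume oxygen despite both your acceptors, and more strongly when cold-acclimated. Early-spring traces fall, and even summer ones can peak at around 30 seconds. Part of your apparent recovery would simply be that consumption fading.

I'll sign once every month's assay begins at zero oxygen, which starves the uptake. Purge the closed, filled chamber with nitrogen to zero, then add the sample in the dark. This lets oxygen back in, so purge on to zero again, roughly 8–10 seconds. Shut off the gas, seal with no bubbles and light it promptly. Keep your 60-second yield as a net figure, but also take the initial linear slope, since accumulating oxygen can revive the uptake.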